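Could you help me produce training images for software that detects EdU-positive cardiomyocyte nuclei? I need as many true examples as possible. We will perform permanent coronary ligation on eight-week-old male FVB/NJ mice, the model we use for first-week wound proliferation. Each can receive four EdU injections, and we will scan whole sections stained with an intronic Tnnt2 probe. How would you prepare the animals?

Most people would fear contaminating the training set with interstitial nuclei, but your probe identifies cardiomyocytes by a signal inside the nucleus, which addresses that.

I would think harder about having a brief chance to catch a rare event in a model you know through its early, abundant ones. If the familiar events dictate the timing, anything with a longer lag gets recorded as missing. Protein chemists meet this when weakly interacting variants seem unable to form droplets, yet condense overnight, probably because droplets are slow to get started.

Your slow variants are the cardiomyocytes. On a wound proliferation schedule, you would collect plenty of labeled interstitial cells and almost none of the examples you need.

In your model, cardiomyocyte DNA synthesis crests around days 12–15, and the first week supplies roughly a tenth as many positives or fewer. The dates rest on little data, and the reason for them is unknown. Spend your four injections on those days, at 200 µg intraperitoneally each, and harvest on day 17. Take five sections, 500 µm apart, starting at the ligature. Be sure to scan surviving cardiomyocytes inside the infarct, where about 2% of their nuclei label, against 0.5% at the border. For every hundred examples, budget around 5,000 infarct or 20,000 border cardiomyocyte nuclei.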